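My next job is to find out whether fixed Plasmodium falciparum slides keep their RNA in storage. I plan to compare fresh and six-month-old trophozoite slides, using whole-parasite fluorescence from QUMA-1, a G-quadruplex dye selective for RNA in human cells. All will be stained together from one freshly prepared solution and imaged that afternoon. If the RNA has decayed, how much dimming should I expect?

Fading of the dye during storage would be most people's worry, but these slides won't meet it until imaging day. What bothers me is using a single indicator outside the material where its selectivity was shown. If it also detects something else there, the target will look more plentiful than it is. Primers meant for the diatom Pseudo-nitzschia behave like this in Arctic samples, amplifying a second genus and padding the species list.

My padding would come from DNA. In fixed P. falciparum, much QUMA-1 signal is nuclear and DNase-sensitive, and RNase removes only part. DNA generally keeps better than RNA, so I suspect the old slides would dim less than their RNA loss warrants. I could end up approving a spoiled archive.

I can't put a number on the dimming, because whole-parasite intensity overstates RNA by an unmeasured amount. I need nuclease controls for both slide ages. After permeabilising, I'll incubate parallel slides for an hour at 37°C with RNases A and T1, DNase at about 0.12 U/µl, or buffer. Next comes 1 µM QUMA-1, plus DAPI to establish that the DNA was digested. I'll judge preservation only from the fluorescence that withstands DNase and is removed by RNase.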